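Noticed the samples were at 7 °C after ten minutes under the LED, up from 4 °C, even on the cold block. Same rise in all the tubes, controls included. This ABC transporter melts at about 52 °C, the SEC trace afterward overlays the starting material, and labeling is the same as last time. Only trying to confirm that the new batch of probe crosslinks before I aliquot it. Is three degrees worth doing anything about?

No, three degrees is nothing to worry about. At 7 °C your transporter is still about 45 degrees below its melting temperature, and the unchanged SEC trace shows that it tolerated the exposure. A small rise in every tube is ordinary warming from the LED and the room.

Labeling matches last time, so the new batch crosslinks and you can go ahead and aliquot it. Make single-use portions in amber or foil-wrapped tubes and freeze them as usual. Note the LED power, distance and exposure time with the batch record, so you can check the next batch under the same conditions.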